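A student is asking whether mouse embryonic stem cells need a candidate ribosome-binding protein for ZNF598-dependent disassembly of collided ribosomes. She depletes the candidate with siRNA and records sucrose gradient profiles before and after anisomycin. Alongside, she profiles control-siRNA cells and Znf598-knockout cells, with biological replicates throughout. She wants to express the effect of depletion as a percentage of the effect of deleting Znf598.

**Which parts of the trace should she score?**

She should score polysomes, 60S and 80S, because ZNF598 loss suppresses the shift from polysomes into both peaks. Halfmers, meaning mRNAs with an extra 40S, are tempting as splitting products. However, anisomycin still induces them in human knockout cells, so including them would understate inhibition. She should report them separately.

**How does she obtain the percentage?**

She expresses each region as a fraction of total ribosomal absorbance and calculates Δ as stressed minus unstressed. Inhibition is 100 × (Δcontrol − Δdepleted)/(Δcontrol − Δknockout). She averages only regions whose denominator clearly exceeds replicate noise. They describe one redistribution, so they should agree, and her uncertainty comes from biological replicates.

**What must she check before believing it?**

The pattern rests on one human line, so her mouse controls must reproduce it. Depletion could also mimic inhibition by reducing ribosome loading. If unstressed profiles shift, she should assess elongation by harringtonine runoff with puromycin labelling. Finally, she should deplete the candidate in knockout cells, where a ZNF598-dependent effect should disappear.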